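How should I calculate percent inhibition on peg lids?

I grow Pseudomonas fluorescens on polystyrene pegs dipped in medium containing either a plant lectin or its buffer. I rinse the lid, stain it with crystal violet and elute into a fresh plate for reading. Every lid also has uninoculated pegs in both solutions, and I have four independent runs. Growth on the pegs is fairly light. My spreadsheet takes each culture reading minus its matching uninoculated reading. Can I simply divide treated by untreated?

Change the subtraction first. Added protein can leave more stain on sterile plastic than it contributes in a culture, so subtracting the lectin-only pegs can manufacture inhibition. Protein probably coats the surface and holds dye, while bacteria may degrade it or compete for space. That explanation is untested, and how often this happens is unknown, so check your own lids.

Plot the raw means of all four groups. If sterile lectin pegs clearly outstain the lectin cultures, their signal cannot be the background in those cultures. A lower reading does not prove that it carries over, either.

Subtract the sterile buffer mean from both cultures, and test D = treated culture − buffer culture across your four runs. Separately report the interference, I = sterile lectin − sterile buffer. If anywhere from none to all of it persists in cultures, the true effect lies between D − I and D, apart from sampling error.

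Provided buffer cultures clearly exceed their blank, the percent reduction in staining is −100 × D/(buffer culture − sterile buffer). If D is near zero, report no detectable change. Settle doubtful cases with viable counts from unstained pegs.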